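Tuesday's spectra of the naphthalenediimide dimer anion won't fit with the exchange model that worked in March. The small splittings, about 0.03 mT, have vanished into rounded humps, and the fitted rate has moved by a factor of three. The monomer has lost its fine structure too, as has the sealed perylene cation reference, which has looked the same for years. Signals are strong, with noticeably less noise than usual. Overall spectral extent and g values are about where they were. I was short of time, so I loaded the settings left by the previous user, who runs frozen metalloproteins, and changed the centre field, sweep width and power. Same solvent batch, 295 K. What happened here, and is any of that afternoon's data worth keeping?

You almost certainly inherited the protein user's modulation amplitude, typically 0.5 to 1 mT. Overmodulation erases small splittings while boosting the signal, and the sealed reference confirms that the cause is instrumental. Check the value in Tuesday's parameter files, along with the time constant and number of points, which can also smear lines.

Rerun the perylene at 0.005 to 0.01 mT modulation and low power, with at least ten points per line width and a time constant below a tenth of the time taken to cross a line. Once its structure returns, save those settings and repeat the monomer and dimer.

Keep Tuesday's data for approximate g values and, if unsaturated, double integrals. Discard the rates and line widths, because even simulating the modulation won't reliably recover the lost detail.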